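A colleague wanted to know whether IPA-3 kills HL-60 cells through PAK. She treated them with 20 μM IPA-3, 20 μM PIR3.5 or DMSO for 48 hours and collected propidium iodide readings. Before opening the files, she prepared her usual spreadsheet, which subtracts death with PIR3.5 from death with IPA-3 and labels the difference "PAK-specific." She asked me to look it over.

I advised dropping that column. In HL-60, PIR3.5 can be far deadlier than IPA-3, which reveals nothing about how IPA-3 kills. The evidence is limited, so she should test both against DMSO at 5, 10 and 20 μM in each line she uses. If the isomer kills, she should report it and turn to an unrelated PAK inhibitor and genetic depletion. Because IPA-3 accumulation varies with line and crowding, she should also fix density and measure one-hour fluorescence in unstained cells (405 nm excitation, 450 nm emission), dividing the increase over untreated cells by diameter cubed.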